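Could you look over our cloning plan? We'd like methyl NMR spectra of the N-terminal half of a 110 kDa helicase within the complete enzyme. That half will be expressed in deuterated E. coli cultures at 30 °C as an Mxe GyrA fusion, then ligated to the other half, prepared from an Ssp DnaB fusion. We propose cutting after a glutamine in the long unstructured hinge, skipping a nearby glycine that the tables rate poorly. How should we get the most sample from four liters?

Your spectrum will come only from labeled fusion that stays whole until harvest, releases as a thioester and then ligates. In flexible linkers, Gln junctions often lose about half at the first stage, while Gly releases well despite the tables. This is known for one large protein, and findings vary among labs, so rehearse without isotope.

Clone several hinge sites, including that glycine, plus your glutamine site with and without a Gly substitution. Limited evidence suggests that swap improves ligation about fourfold, but it may not stop early cleavage.

Express for 6 hours at 25 °C and estimate intact fusion on gels. Inspect the DnaB partners too, since they lose anything from none to all, depending on site.

Load chitin without thiols. Release the thioester with 200 mM MESNA in 500 mM HEPES, pH 7.4, for over 12 hours at room temperature, and check the beads for leftovers. Ligate at matched concentrations, expecting only 30–40% even with Gly.

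Assay unwinding, and give the four liters to the junction producing the most active ligated helicase.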